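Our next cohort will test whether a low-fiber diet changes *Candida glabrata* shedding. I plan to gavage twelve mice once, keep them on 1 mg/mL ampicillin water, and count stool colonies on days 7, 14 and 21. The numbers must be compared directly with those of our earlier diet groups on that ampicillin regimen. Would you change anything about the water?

Gut yeast counts depend on antibiotic treatment, since ampicillin raises carriage. Plain water deserves a local pilot when an intact microbiota is required, as low-level carriage can last three weeks, though labs differ and some see clearance. Your cohort, however, must line up with ampicillin-treated groups. Withdrawing the drug would itself shift the burden, and you couldn't separate that shift from the effect of fiber. Match the earlier dose, sampling and plating, and keep the ampicillin at 1 mg/mL on the same schedule.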